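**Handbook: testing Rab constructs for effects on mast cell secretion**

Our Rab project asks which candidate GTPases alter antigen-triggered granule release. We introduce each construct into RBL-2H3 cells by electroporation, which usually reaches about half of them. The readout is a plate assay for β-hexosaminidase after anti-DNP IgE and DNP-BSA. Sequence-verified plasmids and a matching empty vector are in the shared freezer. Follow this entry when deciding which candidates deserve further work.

The usual practice is to assay the entire culture at 48 hours. Its weakness is that plasmid-free cells contribute about half the signal, so a useful candidate can look inactive. We remove most of them with one day of G418, which can give close to 90% transfectants.

1. **Look for a mammalian neomycin-resistance cassette on every map.** The empty-vector cells must survive too. Synthetic siRNA confers no resistance, so deliver it with empty resistance plasmid.
2. **Grow at least twice the normal quantity of cells.** Expect selection to cost nearly half, and possibly more.
3. **Electroporate about 6 million cells with 25–50 µg DNA in 600 µl DMEM.** Try 250 V and 950 µF first. Good delivery matters because a poor start probably means lower final purity.
4. **Rest them for 24 hours in complete, G418-free medium.** They need to recover and make the resistance enzyme.
5. **Keep them in 0.6 mg/ml G418 until hour 48.** This is the decisive step. Treat vector controls identically, or drug effects could pass for Rab effects.
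6. **Wash, count and replate equal numbers of live cells, then add IgE.** Survival varies between cuvettes. Adding IgE during selection saves time but needs its own pilot.
7. **Stimulate and report supernatant activity over supernatant plus lysate activity.** This corrects for enzyme content. Run antigen-free wells for each Rab to detect leakage. Controls should respond well and typically leak under 3%.
8. **Include Munc13-4.** A negative candidate means little if this known enhancer also fails.

Validate the schedule before your first run, because it comes from a single laboratory and may not transfer to other lines or delivery methods. Split an EGFP/neomycin-resistance transfection and compare live green fractions by cytometry without drug (p) and with drug (q). Compare survivor counts with the predicted yield, p/q, and blot equal protein amounts to confirm increased expression. If enrichment is weak, vary the dose while keeping the timing.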